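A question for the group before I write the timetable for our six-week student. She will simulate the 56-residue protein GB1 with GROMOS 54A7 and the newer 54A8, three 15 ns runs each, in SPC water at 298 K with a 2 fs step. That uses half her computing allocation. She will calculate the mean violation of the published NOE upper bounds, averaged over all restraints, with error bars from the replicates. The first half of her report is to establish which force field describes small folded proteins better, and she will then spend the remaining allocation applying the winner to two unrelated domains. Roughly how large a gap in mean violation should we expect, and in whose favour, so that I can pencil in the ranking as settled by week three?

I first ask what differs between these force fields. The 54A8 revision mainly recalibrates the nonbonded interactions of charged groups and keeps the 54A7 backbone description. GB1 has plenty of charged residues, so salt bridges and surface side chains could behave differently. But its NOEs largely report on secondary structure and core packing, which I expect both versions to preserve. Being newer gives 54A8 no particular advantage on that measure.

Could one let the fold loosen? GB1 is very stable at 298 K, and 15 ns from an experimental structure will mostly sample nearby conformations. SPC water and a 2 fs step with constrained bonds are standard for GROMOS, so I see no bias there.

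The readout is the real difficulty. Satisfied upper bounds contribute zero, and averaging over all restraints dilutes the few that change. Three replicates give an uncertain error bar, and a side chain trapped in another rotamer could shift the mean as much as the force field does. Tight error bars might simply reflect the shared starting structure. Even a reproducible difference on GB1 would not establish a ranking for small folded proteins generally, so spending the remainder on longer GB1 runs would not rescue that claim.

I therefore expect a gap near zero, as a rough guess no more than a few thousandths of a nanometre, comparable to the scatter between runs and with no predictable winner. I am fairly confident the ranking will be unresolved, though less sure of that magnitude. I would put week three down as a check on whether the two are distinguishable on GB1, and split the remaining allocation between both force fields on the two other domains, framing the report as a comparison that needs no winner.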